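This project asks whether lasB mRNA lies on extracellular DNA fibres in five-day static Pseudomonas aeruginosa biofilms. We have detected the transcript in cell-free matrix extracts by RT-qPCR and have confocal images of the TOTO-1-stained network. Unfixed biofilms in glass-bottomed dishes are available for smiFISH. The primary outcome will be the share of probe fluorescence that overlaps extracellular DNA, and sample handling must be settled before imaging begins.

Partially digest the matrix before hybridising, because DNA-bound RNA is otherwise largely inaccessible and overlap will be falsely low. Sister dishes will receive RNase-free DNase I at 0, 0.02, 0.05 or 0.1 mg/mL (30 minutes, 37°C), followed by a rinse. We will adopt the smallest dose that labels fibres clearly while preserving their continuity, and apply it to all replicates and negative controls. The untreated dish will document native structure. After thresholding, overlap will equal probe intensity in extracellular-DNA-positive pixels divided by total probe intensity, and will describe accessible RNA only.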